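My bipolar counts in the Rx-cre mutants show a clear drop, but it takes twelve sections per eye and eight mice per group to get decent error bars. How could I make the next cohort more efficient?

You can probably cut sections more easily than mice, and your existing data will tell you how far.

1. Rerun the analysis using three, four and six evenly spaced sections per eye. If the standard deviation between mice barely rises, the extra sections are buying little. Four is often enough.
2. Reduce positional noise by marking the dorsal eye, recording left or right, and cutting nasotemporal sections through or near the optic nerve head. Rx-cre deletion can be complete nasally and patchy elsewhere, so dorsoventral sections may dilute your effect. Colonies may differ, so first stain an oriented flat mount for your target protein. Count 200 µm stretches at fixed distances on both sides, such as 500, 1,000 and 1,500 µm. Make the fully deleted side your primary comparison against matched control fields, and report the other separately.
3. Use a nuclear marker such as VSX2, with SOX9 to exclude Müller glia, and automate counting in Cellpose or StarDist. Validate against blinded manual counts in both genotypes.
4. Process littermates together, ideally on the same slide, and include litter in the model.
5. Recalculate group size, keeping the mouse as your unit. For 80% power at a two-sided 5% level, you need about six per group for a difference of two standard deviations, and nine for 1.5.

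If mutants vary much more than controls, suspect patchy deletion, which a flox/null cross can reduce. An indirect bipolar loss need not follow local deletion, so sample all quadrants in that case. If the loss is in rod bipolars, PKCα-stained flat mounts would let you skip sectioning and see any patchiness directly.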